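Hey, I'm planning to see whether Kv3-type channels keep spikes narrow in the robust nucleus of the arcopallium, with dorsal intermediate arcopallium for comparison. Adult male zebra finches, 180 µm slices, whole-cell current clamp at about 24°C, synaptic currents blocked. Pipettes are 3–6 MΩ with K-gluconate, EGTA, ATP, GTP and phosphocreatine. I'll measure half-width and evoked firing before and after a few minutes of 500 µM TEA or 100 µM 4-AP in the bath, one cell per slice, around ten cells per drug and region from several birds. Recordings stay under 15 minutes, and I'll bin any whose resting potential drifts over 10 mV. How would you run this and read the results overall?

Spike half-width reflects how quickly outward current repolarises the membrane, but also cell health and electrode filtering. Because drug always follows baseline, dialysis or deterioration could broaden spikes without any channel block. However, drift over a few minutes with this internal solution is likely to be roughly 10% or less, whereas blocking a dominant repolarising current should add many tens of percent, timed to wash-in. Resting potential alone can miss rising access resistance, so bridge balance and spike upstroke deserve monitoring. A few vehicle recordings would show the size of any drift.

Neither drug is fully selective. At these doses TEA also blocks BK and some Kv1 channels, while 4-AP affects Kv1 but largely spares BK. Agreement between them therefore argues against BK. A Kv1 contribution remains possible, but these channels usually influence somatic threshold and excitability more than rapid repolarisation. Iberiotoxin and dendrotoxin could sharpen the assignment.

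The plan is sound as it stands. Record a stable baseline, repeat identical current steps during wash-in, and measure first-spike half-width, maximum repolarisation rate and firing, keeping projection neurons separate from interneurons. Compare proportional changes directly between regions. The likeliest result is that both drugs broaden spikes, slow repolarisation and limit high-frequency firing more in the robust nucleus than in dorsal intermediate arcopallium. That would support a greater Kv3-type contribution there at 24°C, without identifying a subunit. If Kv3 contributes little, widths should stay near vehicle values, while broadening with TEA alone would point towards BK.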